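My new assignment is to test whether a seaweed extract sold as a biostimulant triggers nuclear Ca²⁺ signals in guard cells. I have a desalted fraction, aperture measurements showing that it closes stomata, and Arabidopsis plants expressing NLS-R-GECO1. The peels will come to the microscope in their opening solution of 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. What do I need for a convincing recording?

Flashes appear whenever nuclear Ca²⁺ rises, whatever the trigger, and the opening solution's 20 µM CaCl₂ can be trigger enough despite the potassium. I could end up crediting seaweed for the buffer's work. So I will open stomata normally, drop CaCl₂ for the five-minute baseline, and dilute the extract in that baseline solution. If it needs external calcium, I will compare it against restoring calcium alone. This rests on one group's experience, so I will first watch mock-treated peels in both solutions for the whole recording time.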